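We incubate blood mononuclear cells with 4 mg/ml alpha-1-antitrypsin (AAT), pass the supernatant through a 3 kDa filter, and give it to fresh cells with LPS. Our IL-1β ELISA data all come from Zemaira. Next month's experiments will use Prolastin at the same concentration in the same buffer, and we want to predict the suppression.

Each AAT molecule has one cysteine, Cys232, which is often disulfide-capped. A reducing purification step, as used for Zemaira, should free it, whereas buffer exchange cannot. Thus, available thiol equals protein molarity times the uncapped fraction. Since suppression tracks this thiol, matching protein alone is insufficient.

Assay each buffer-exchanged lot fluorimetrically and calculate:

Uncapped fraction = blank-corrected thiol (µM) / 77 µM, at 4 mg/ml.

For thiol-poor Prolastin, predict roughly zero suppression, even though ATP-triggered assays favor oxidized AAT. The evidence is limited and causality unproven, so pilot both products within donors.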